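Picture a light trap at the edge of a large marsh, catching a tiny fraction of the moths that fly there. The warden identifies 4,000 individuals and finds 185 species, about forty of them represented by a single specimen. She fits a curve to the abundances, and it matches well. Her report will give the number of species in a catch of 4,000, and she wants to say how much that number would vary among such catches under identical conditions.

Recall that Fisher's variance misleads us when we attach it to a total extrapolated far beyond the sample, because it ignores how little we collected. Had she asked about the whole marsh, we would have to recompute the error.

But her number refers to 4,000 moths, and she examined 4,000 moths. Variation among such catches is just what Fisher's formula describes. So we proceed normally. Solving 185 = α ln(1 + 4,000/α) gives a logseries α near 40. The variance is about α ln 2, or 28, and she reports a standard error of about five species.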